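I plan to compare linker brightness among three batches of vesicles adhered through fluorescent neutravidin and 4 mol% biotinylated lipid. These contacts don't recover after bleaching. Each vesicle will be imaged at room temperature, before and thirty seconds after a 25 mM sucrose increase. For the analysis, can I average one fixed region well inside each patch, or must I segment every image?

You're carrying an observation made at rest into a perturbed sample, which can mislead when the perturbation awakens a response that the test never provoked. In these contacts, shocks of 100–150 mM open blisters that stretch seemingly immobile bonds and sweep them aside intact. Even crowded patches acquire small, dark peripheral holes, which would lower the mean of any region containing them.

That requires enough pressure to open blisters, though. Your step is 25 mM, which produces almost none with biotin-neutravidin, so there is essentially nothing to clear holes in your region.

Use the fixed region. Subtract background, take one mean per vesicle at each time, and summarise by batch. You don't need segmentation.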